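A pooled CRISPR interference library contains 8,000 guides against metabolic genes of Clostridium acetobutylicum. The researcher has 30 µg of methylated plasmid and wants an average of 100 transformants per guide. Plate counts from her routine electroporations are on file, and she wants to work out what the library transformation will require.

Colonies equal efficiency × micrograms of DNA × fraction plated. Her target therefore requires 8,000 × 100 ÷ 30, or about 27,000 transformants/µg. Classic preparations from OD600 1 can fall tenfold short, whereas preparations harvested at OD600 0.2–0.25 and washed twice can reach millions.

Cell number scales with density × volume, so one-fifth the density requires five times the culture. She should harvest 320 mL early, wash twice in cold anaerobic sucrose-phosphate buffer and concentrate to 1.6 mL. The improvement is empirical and varies among laboratories, so she should measure efficiency on one aliquot first.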